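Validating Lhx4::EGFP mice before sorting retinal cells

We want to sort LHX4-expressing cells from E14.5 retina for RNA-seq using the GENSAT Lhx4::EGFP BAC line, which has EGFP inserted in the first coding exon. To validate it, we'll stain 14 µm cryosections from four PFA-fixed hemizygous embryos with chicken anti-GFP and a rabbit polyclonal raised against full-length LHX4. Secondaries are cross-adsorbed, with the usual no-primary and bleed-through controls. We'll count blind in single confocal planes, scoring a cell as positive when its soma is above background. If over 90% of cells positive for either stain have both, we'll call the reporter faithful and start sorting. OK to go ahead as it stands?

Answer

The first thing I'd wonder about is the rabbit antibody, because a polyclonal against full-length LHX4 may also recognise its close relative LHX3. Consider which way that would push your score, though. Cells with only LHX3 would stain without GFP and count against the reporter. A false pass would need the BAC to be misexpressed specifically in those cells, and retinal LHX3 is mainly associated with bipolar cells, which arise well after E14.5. Could the transgene supply its own antigen, though? An insertion in the first coding exon may leave some LHX4 codons upstream of EGFP and in frame, and a polyclonal against the full-length protein may bind even that short stretch. Every green cell would then stain for LHX4 whether or not it expressed the endogenous gene. Your no-primary and bleed-through controls would be clean, because the binding would be real, and scoring whole somata would count a cell-filling fusion just as readily as the native nuclear protein. The description doesn't establish the junction, so you risk a near-perfect overlap that says little about fidelity.

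I wouldn't sort on that criterion yet. First amplify from the 5′ untranslated region into EGFP, and sequence and translate the product. Also stain nontransgenic littermates alongside, looking for cytoplasmic LHX4 signal that appears only in transgenics and traces GFP. If no native residues remain and the patterns match, your count is valid. Otherwise, set the overlap aside and validate with an antibody against a part of LHX4 that the reporter lacks.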